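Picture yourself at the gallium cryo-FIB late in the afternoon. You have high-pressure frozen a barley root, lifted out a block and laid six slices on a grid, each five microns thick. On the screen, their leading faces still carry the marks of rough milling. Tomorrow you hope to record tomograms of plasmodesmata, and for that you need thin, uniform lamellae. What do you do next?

You might coat those faces immediately, but platinum on a rough face leaves gaps, and gaps start the streaks we call curtains. So you decide to polish first, very gently. Now ask yourself where that beam goes in. It enters through the top, which you have just cut bare. We think every bump up there becomes a furrow down the face, and your coating copies it. Turning down the current is not enough.

Always shield the surface the beam will meet first. Point the tops at the injector and give them about twenty seconds of organometallic platinum. Next, with the grid square to the ion beam, polish the faces through that cap. One nanoamp will do. Finally, tilt back to about ten degrees, coat the faces for about a minute, and begin thinning.

The explanation is an inference, and results differ from lab to lab, so test this yourselves. Look for a smooth face after polishing, and then for a void-free platinum edge and few curtains in the TEM.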